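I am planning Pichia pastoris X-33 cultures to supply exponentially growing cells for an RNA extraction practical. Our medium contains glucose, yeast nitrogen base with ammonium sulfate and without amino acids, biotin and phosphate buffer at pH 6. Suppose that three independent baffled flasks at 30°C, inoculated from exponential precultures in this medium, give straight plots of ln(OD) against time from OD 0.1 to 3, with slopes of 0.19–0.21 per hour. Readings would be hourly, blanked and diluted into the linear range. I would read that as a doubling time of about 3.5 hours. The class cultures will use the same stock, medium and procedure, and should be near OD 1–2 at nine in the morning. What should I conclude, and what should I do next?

The slopes convert to doubling times of 3.3 to 3.6 hours, since doubling time is ln 2 divided by the slope. The range from OD 0.1 to 3 covers almost five doublings in each of three independent flasks, which is ample for estimating a rate.

The first question is whether this growth is suspiciously slow. Pichia is generally known to double in roughly two hours in rich medium, but here it must make all its amino acids, and 3.5 hours is plausible. Biotin is supplied, and the buffer opposes acidification from ammonium uptake. Developing oxygen limitation or glucose exhaustion would bend the plots downwards, yet they remain straight beyond the intended harvest density. Photometer saturation is excluded by dilution into the linear range.

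The next question is whether the rate will transfer to the class cultures. A lag would upset the timing if the inoculum came from a colony or a stationary culture, but the same procedure means exponential precultures in the same medium. Nor does the modest rate make the cells unsuitable for RNA extraction, because the requirement is exponential growth, and that has been shown at OD 1 to 2. None of these objections survives.

What remains is scheduling. A target of OD 1.4 lies about half a doubling from either edge of the window. Reaching it from OD 0.1 takes ln 14 divided by 0.20, or just over 13 hours. Inoculation at eight in the evening would therefore give about 1.2 to 1.5 across the measured slopes. A more convenient start at five allows 16 hours and about a 25-fold increase, so OD 0.06 would become 1.25 to 1.73. That starting density is slightly below the measured range, but there is no good reason for exponential cells to behave differently there.

The doubling time of about 3.5 hours can be accepted with high confidence, and no further pilot is needed. Inoculate the class flasks from exponential preculture to a calculated OD of 0.06 at five the previous afternoon, and harvest at nine, expecting about OD 1.5.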